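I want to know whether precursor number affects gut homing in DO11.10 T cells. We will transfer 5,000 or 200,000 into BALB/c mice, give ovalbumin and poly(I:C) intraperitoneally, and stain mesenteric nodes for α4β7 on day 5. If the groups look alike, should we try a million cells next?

Your first look comes five days after the trigger, and groups that separate early can come together in that time. Brain imagers meet this when tracing pathways with manganese: some targets brighten within hours and fade by morning, probably as clearance overtakes supply. Your endpoint could similarly hide a real effect of cell number.

With OT-II cells under this immunization, large transfers raise the α4β7+ fraction on day 3, opposite to what competition predicts, yet the fractions match by day 5. Nobody knows why, so for your receptor this is only a suspicion. Before adding cells, compare 5,000, 50,000 and 200,000 on both days. Keep using nodes, since early blood will probably yield too few low-dose cells.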